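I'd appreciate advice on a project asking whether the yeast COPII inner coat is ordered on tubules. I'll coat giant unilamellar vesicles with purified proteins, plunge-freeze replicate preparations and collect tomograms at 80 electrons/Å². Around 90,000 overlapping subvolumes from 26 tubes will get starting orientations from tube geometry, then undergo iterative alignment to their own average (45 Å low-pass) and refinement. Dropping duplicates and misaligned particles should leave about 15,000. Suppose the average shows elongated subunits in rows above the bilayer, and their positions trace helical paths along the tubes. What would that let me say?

You could say that the inner coat, Sar1–Sec23/24, forms an ordered lattice on these reconstituted tubules, with its subunits arranged in rows that wind helically around the membrane.

The strongest evidence is that neighbouring subunits appear in the average. Aligning randomly scattered particles could sharpen the central subunit and the bilayer, but the neighbours would smear into a featureless layer. Distinct rows mean that neighbours sit at consistent distances and orientations. Mapping the refined positions back onto the tubes then shows that this local packing continues over longer distances.

The natural worry with iterative alignment is that it can build a pattern out of noise. For that to explain your result, something would have to supply the pattern, and your reference comes from the data themselves. Tube geometry provides the surface normal and axis direction, but no subunit shape or lattice spacing, and the 45 Å filter limits fitting to fine noise. Because each subvolume is aligned separately, noise fitting would leave positions scattered or near their starting points. It would not move them onto continuous helical paths that match the spacing in the average, tube after tube.

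The fall from 90,000 to 15,000 is also expected. You deliberately oversample the surface, so several starting boxes converge on the same subunit, and removing duplicates prevents it from being counted repeatedly. That leaves roughly 600 subunits per tube, which is ample for tracing a lattice. A total dose of 80 electrons/Å² is reasonable for features of this size.

I would report the lattice spacings, along with the diameter and helical angle of each tube, and show the position maps beside the average. Your conclusion is that purified yeast inner coat can assemble into a regular, helically arranged array on membrane tubules, which holds even if the lattice has occasional gaps or its pitch varies between tubes.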